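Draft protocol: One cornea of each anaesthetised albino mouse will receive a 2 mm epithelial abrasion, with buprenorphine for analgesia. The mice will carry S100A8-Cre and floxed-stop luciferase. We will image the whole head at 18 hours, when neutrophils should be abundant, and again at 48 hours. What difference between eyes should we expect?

The wound is a tiny target within a field of tissue carrying the same reporter. In that arrangement, cell abundance predicts little, because neighbouring emission can swamp the increase.

Here the lids and snout could make a real influx look negligible. In uveitis, this driver fails to separate the eyes reliably in life despite nearly 80% neutrophils, possibly owing to skin glow, while the less selective LysM-Cre succeeds. The cornea is more exposed and may behave differently, so poor contrast is only a suspicion. Let performance in living mice decide.

1. Pilot LysM-Cre alongside S100A8-Cre, including baselines and unwounded controls.
2. Shield the ears and snout, and average three or four exposures.
3. Calculate (wounded eye − fellow eye) / head fur flux afresh each session.
4. If contrast is absent, image the trimmed globes to look for masking.
5. Adopt the driver whose live score exceeds the controls and follows corneal flow cytometry.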